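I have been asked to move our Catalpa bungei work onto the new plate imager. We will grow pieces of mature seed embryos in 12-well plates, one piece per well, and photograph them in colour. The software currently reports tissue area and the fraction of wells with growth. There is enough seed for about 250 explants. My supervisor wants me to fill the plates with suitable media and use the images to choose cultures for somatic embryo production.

Area alone will mislead me, because the software will count callus that is about to die. I need separate green, yellow and brown classes, checked by eye.

The medium matters even more. My habit would be 2,4-D with a trace of cytokinin, but mature embryos of this tree respond with brown callus that turns necrotic after transfer. Putting them in wells gives me no reason to expect otherwise. With cytokinin dominant, a little over half should make green callus.

1. I will fill the wells with full-strength MS, 3% sucrose and 0.3% Phytagel at pH 5.6–5.8, adding 0.2 mg/L naphthaleneacetic acid (NAA) and 1.0, 1.5 or 2.0 mg/L benzyladenine (BA). Each dose gets three replicates of about 27 explants.
2. Embryos go in whole, in the dark at 25°C. When cotyledons, hypocotyl and plumule emerge, each part gets its own well of the same medium.
3. I will image on day 20 and subculture every three weeks. If green counts are close, the dose with less browning wins, probably 1.5 mg/L.
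4. Green, compact pieces go onto DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, lit for 16 hours daily at about 50 µmol/m²/s. Nearly half should turn yellow-green, provided I do not skimp on NAA.
5. Those go onto 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Ordinary MS should also serve, but I cannot expect embryogenic tissue if I stay on DKW. Perhaps one in six will convert within 20 days.

Multiplying the stages suggests about four embryogenic calli per hundred wells on a good medium, so the imager must not reject green tissue for lacking embryos early. These expectations rest on a single genotype. I will keep well identities through every transfer to check which calli really produce embryos.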